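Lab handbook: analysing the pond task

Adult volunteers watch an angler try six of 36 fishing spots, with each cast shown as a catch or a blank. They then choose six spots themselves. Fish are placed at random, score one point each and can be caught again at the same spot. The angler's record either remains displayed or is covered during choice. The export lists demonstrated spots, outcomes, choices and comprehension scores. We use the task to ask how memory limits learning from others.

Classify every volunteer's strategy before interpreting the condition means. Covering the record can prompt a minority to repeat every cast, blanks included. Practice and good comprehension scores do not rule this out, and in an average it passes for forgetting.

1. Flag exact copies of the six spots, ignoring all-catch demonstrations. Flag choices that avoid all six, ignoring no-catch demonstrations. The exclusions prevent sensible play from being flagged.

2. Label anyone showing one pattern on half or more of their eligible trials a habitual copier or avoider, and compare prevalence across conditions. Inspect the distribution and vary the threshold, since it is a convention. Published evidence on prevalence is limited, so estimate it afresh.

3. Confirm that demonstrations cover zero to six catches equally in both conditions. Poor demonstrations expose copying most clearly.

4. Plot each volunteer's rate of omitted catches (M) against repeated blanks (F). Copiers cluster at low M and high F, which a total score conceals.

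5. Compare exact matches with chance. For N spots, k casts and h catches, remembering only catches and guessing the remainder gives a match with probability 1/C(N−h, k−h), where C counts combinations. With three catches, ours is 1/5,456, so regular matches imply remembered locations.

6. Graph errors by number of demonstrated catches. Copying does most damage at zero and none at six, while forgetting catches causes omissions even at six.

7. Convert errors to expected points lost, (1−p)M + pF, with p the catch probability at an untried spot. Give the condition difference both including and excluding habitual copiers. A difference that largely vanishes implicates that subgroup. Treat this as descriptive, because covering the record influences who gets excluded.

8. At debriefing, ask about goals and test recall of spots and outcomes separately. Choices cannot distinguish effort saving, an assumed recall test and forgotten outcomes.

Do not use this procedure for versions that instruct volunteers to reproduce the casts.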